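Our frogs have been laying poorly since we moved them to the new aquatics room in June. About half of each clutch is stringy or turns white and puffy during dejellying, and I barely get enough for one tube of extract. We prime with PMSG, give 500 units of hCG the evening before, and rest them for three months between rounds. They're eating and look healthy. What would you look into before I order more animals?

I'd check the new room's temperature and water before ordering, because new frogs would probably develop the same problem. Egg quality often falls long before the animals look unwell.

Temperature is my first bet, given a June move. Put a logger in a tank for a week, and another wherever they lay overnight. Aim for a steady 16 to 18°C, and adjust the chiller if you see spells above about 20°C.

Next comes the water, especially if the room uses reverse osmosis or has a new biofilter. Reasonable targets are pH 7 to 7.8, conductivity around 1,000 to 1,600 µS/cm, nitrate below 50 mg/L, and essentially no ammonia, nitrite or total chlorine. Measure hardness too, since soft water is associated with poor eggs. Compare with the old room's records and correct gradually, using salts for hardness, water changes for nitrogen waste and fresh carbon for chloramine.

Then visit after hours to confirm that they get 12 hours of real darkness, and check for pump vibration. If all that is fine, you may be seeing moving stress on top of a summer slump, which needs time.

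Your hormone schedule and rest period sound normal. To exclude handling, induce a few frogs with fresh hCG, keep them individually in 1x MMR at 16°C, and compare freshly squeezed eggs with those laid overnight. If only the overnight eggs are bad, collect sooner. If good eggs deteriorate during dejellying, make fresh 2% cysteine at pH 7.8 and stop as soon as they pack. Strings at laying point back to the frogs.

Allow two to three months after a fix, and extend the rest to four or more. Meanwhile, induce extra females, keep clutches separate and remove white eggs at every wash, since a few can spoil an extract. If there's still no improvement, have the vet look at them and trial a small batch of new animals.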